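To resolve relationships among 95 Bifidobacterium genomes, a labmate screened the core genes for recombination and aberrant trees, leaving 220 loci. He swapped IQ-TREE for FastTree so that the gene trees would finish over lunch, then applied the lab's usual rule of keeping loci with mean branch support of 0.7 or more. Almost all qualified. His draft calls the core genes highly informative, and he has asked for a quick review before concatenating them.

The pass rate does not yet justify that description. The lab's rule was set for IQ-TREE's SH-aLRT, and FastTree's SH-like supports are usually much more generous. Among close relatives, a threshold that would reject around half the loci may reject hardly any after this swap.

He should rescore the alignments with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, giving each locus one core and allowing roughly five times as long for the whole run. For every tree, he should add the internal supports, divide by their number with zeros counted, and divide by 100. He can then plot the scores and apply 0.7. If nearly all still qualify, his description has a sounder basis.

Next, he should build concatenated trees from the selected loci and from all 220, using IQ-TREE with model selection and several independent searches. With his present selection, agreement would say little because the two alignments are almost identical. The revised draft should state the program, models and proportion kept beside the threshold, without assuming that filtering improved accuracy.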